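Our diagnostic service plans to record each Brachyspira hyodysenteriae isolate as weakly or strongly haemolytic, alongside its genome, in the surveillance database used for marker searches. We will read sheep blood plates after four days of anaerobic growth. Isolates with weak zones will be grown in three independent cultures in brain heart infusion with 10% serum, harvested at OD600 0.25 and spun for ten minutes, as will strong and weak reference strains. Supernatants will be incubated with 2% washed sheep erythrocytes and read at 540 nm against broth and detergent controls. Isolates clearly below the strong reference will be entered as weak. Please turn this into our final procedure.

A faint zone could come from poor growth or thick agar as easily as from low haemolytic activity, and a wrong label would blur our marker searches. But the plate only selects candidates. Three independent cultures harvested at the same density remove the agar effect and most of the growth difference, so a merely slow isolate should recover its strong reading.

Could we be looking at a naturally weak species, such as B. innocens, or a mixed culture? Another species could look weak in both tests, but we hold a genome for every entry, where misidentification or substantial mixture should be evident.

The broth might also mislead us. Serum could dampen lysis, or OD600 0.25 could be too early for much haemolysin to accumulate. A general effect of serum should show in the strong reference too. Timing is different, because the reference reports only its own schedule. What would we record for an isolate that becomes fully active later in growth than the reference does? It would read low in all three cultures while every control behaved properly. Its weak plate zone is some reassurance, but agar and dense broth are different environments. Such isolates are only a possibility, yet even one wrong label could hide a marker that otherwise separates the groups, so it is worth sampling the same cultures again.

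We will keep the plate screen and erythrocyte assay, but harvest candidates and both references at OD600 0.25 and again near 0.5 to 0.6, comparing within each density. A weak entry requires activity clearly below the strong reference both times. An isolate that closes the gap is entered as strong with a note of its density dependence, and an early result alone leaves the isolate unclassified.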